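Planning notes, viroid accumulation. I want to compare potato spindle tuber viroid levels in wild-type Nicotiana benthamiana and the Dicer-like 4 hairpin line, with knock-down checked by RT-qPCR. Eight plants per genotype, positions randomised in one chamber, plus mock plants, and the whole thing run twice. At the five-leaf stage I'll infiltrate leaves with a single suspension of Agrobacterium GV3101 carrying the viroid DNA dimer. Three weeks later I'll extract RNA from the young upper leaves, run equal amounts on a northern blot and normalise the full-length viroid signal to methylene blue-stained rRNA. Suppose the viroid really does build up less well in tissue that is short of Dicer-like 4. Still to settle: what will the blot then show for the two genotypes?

Could Agrobacterium delivery itself create a difference? It would have to start infections less efficiently in the hairpin line, with the lag persisting for three weeks. Both genotypes get the same suspension, and weakened silencing should, if anything, help transient expression. The DNA dimer also only launches the infection. Viroid in young upper leaves comes from many rounds of autonomous replication and movement, well away from the infiltrated tissue, so delivery is unlikely to determine the result.

The blot should show a weaker full-length viroid band in the Dicer-like 4 hairpin plants than in wild type, giving a lower mean viroid-to-rRNA ratio in both runs, with no viroid band in the mocks.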